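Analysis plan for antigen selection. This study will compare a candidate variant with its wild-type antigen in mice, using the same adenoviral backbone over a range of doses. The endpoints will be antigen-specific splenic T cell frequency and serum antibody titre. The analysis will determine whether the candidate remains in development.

Each endpoint is produced jointly by the antigen, the vector and the regimen. In mice, antigens that perform equally in adenovirus across doses can diverge as mRNA or adjuvanted protein, with the variant inducing the stronger response. Because this is established for one HERV-K envelope point mutant, a tie for our candidate will be classified as unresolved.

We will estimate differences between constructs, with confidence intervals, at each dose. The series will extend until wild-type responses clearly decrease, and constructs that separate there will be ranked at that dose.

A persistent tie will trigger a second stage, starting with ten mice per construct. Animals will be primed and boosted intramuscularly with 1.5 µg of mRNA in lipid nanoparticles, in 100 µL distributed across both hind legs. The endpoints will be ELISA titre and IFN-γ/TNF-α double-positive splenic T cells after 5 hours with peptide. Lower overall responses are anticipated, so formats will be analysed separately.

A tied candidate will remain in development until the second-stage comparison with wild type is complete.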